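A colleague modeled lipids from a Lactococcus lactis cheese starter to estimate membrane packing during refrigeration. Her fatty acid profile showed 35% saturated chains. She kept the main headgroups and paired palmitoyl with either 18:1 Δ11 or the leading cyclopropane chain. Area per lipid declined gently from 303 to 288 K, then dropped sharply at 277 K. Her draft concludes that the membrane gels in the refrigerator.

The simplification could have caused this gel. Her model is half saturated and lacks the minor chains that hinder tight packing. She should rebuild it at 35% saturation by giving 30% of the two-tailed lipids no saturated chain, while matching the measured headgroup and cyclopropane fractions. She should also try non-native 18:1 Δ9 for Δ11, because a more central bend can make up for reduced diversity. This does not work consistently across labs, so her conclusion should await a temperature series against the complete mixture, including replicated microsecond cold runs.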